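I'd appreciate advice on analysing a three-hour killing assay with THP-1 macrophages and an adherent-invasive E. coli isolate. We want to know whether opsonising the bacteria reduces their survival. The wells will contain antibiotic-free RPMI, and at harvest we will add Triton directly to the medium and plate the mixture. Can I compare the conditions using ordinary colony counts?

Yes, you can. Live bacteria leaving macrophages get mistaken for killed ones when the medium contains gentamicin and only the cell lysate is plated. Your wells contain no antibiotic and you discard nothing, so any that leave are already in your count.

1. Give opsonised and untreated wells equal inocula. For each condition, include matching wells without macrophages to show growth and any direct effect of the opsonin.
2. Harvest one set immediately and another at three hours.
3. Add Triton to a final 1%, and pipette thoroughly to lyse the cells and disperse clumps.
4. Dilute promptly, plate, and convert colonies to CFU per well.
5. Divide the final count by the starting count, and compare that ratio with the corresponding macrophage-free control.

A ratio below one shows net killing, while a ratio above one but below the control shows that macrophages are limiting the population's increase. Repeat with independent cell preparations, and compare your two conditions on these whole-well counts as planned.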